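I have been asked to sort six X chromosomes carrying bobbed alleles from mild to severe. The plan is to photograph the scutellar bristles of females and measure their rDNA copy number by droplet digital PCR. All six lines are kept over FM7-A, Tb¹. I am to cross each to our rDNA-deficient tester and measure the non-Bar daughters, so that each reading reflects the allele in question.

Before booking the instrument, I need to account for every source of rDNA in those daughters. FM7-A is a translocation, and selecting against Bar removes only its large piece, Ts(1). The other piece, Ts(4), is a whole fourth chromosome joined to the X tip and the rDNA. It has no marker, and flies with normal X chromosomes tolerate one or two copies.

A non-Bar daughter could therefore be bobbed/tester; Ts(4)/+. Her extra rDNA would raise the PCR count and could make a severe allele look mild. More replicates would not remove that bias, and one outcross would not guarantee a clean line.

I will move each allele over FM7c, then make a recessively marked fourth homozygous. Seeing that marker tells me Ts(4) has gone. Rebalancing must come first, since FM7-A males need the tip on Ts(4) and die when both fourths are replaced. I will also check whether the tester has FM7-A in its pedigree and clean it likewise if so. Only then will I measure bristles and copy number.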